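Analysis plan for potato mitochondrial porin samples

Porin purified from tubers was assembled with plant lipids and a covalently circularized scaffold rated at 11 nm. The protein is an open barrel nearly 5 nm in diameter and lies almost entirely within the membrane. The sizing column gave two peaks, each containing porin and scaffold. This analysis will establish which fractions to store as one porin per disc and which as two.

Labeling the first peak "two porins" on sight could swap the samples. The scaffold cannot lengthen, so a second barrel displaces lipid and can make the disc more compact. Here, two barrels need almost 10 nm, and the bilayer offers about 9 nm. We will thus tentatively label the later peak as oval, two-porin discs. Since this order is not established across proteins, we will store the peaks separately and count barrels by cryo-EM, checking the count against twice the porin-to-scaffold molar ratio from a calibrated gel.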